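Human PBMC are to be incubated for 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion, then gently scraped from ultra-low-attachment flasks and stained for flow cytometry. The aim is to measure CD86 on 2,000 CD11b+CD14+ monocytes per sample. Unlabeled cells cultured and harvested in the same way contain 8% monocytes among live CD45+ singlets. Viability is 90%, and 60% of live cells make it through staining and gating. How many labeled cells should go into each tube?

Start from what produces a monocyte event. A cell must leave the flask, reach the cytometer and display enough CD14 to enter the gate. If the unlabeled fraction meeting these conditions is b, then N live events contain N × b monocytes. That suggests 2,000 / 0.08 = 25,000 events.

Labeling, however, may make monocytes stick even to low-attachment plastic, or internalize CD14. Neither cause is established, but either would multiply the measured fraction by a ratio r below one:

Monocyte events = N × b × r.

Allow for r of about 0.06–0.12, roughly an 8- to 17-fold drop, even with scraping. Here that predicts about 0.5–1% monocytes. Viability cannot reveal r, because it says nothing about cells left behind or dim CD14.

Solve for N with a cautious r of 0.05:

N = 2,000 / (0.08 × 0.05) = 500,000 live events.

Only viable cells that survive processing contribute, so stain 500,000 / (0.90 × 0.60), or about 930,000 cells. Stop acquisition on the monocyte count.

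The evidence for r is thin. Measure it in paired labeled and unlabeled cultures from several donors, including any transport delay, and replace 0.05 with a value just below your lowest ratio. Do not apply it to lymphocytes, total CD11b+ cells or CD11b+CD16+ cells.

Since r can reflect both recovery and detection, check monocyte recovery separately. Compare absolute yields, inspect the flasks, and stain whatever a further cold EDTA rinse releases. Also identify monocytes by CD33 or CD64 with HLA-DR. Monocytes on the plastic indicate adherence, while preserved numbers with dim CD14 indicate marker loss. No harvesting fix has been validated, and if cells are physically missing, raising N gives a more precise CD86 value for a possibly unrepresentative remainder.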